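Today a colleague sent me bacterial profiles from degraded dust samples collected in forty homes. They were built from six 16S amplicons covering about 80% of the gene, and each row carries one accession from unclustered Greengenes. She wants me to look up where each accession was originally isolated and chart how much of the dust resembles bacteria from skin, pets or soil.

These rows arise by matching sequenced stretches to references, so entries differing only elsewhere fit equally well. Even with six perfect amplicons, only about 40% of Greengenes entries are unique. A listed accession may therefore have indistinguishable neighbours from other habitats.

Before charting anything, I will run our primers against the whole database in silico and group entries identical at every base we read. That will show how many of her rows are unique. I will then look up sources for every group member, marking the habitat unresolved wherever they disagree.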